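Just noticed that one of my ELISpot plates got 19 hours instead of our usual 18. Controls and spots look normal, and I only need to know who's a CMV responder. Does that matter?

No, the extra hour doesn't matter, and you can use the plate as it is. IFN-gamma ELISpots are routinely incubated for anywhere from about 16 to 24 hours, so 19 is comfortably within the normal range.

Most responding CMV-specific memory cells start secreting within the first several hours. Another hour at the end might make the spots slightly larger or darker, but any change in the count should be smaller than the usual variation between replicate wells. The signs of overlong incubation would be merged spots or raised background, and your normal-looking spots and controls show that neither has been a problem.

Your negative control wells also had the same 19 hours, so each donor is still being compared with a properly matched background. CMV responses tend to be strong as well, which makes a yes or no call particularly insensitive to small timing differences.

Read the plate with your usual counting settings and apply your usual positivity criteria, with no adjustment for time. If a donor falls right on the cut-off, handle them as you would on any other plate. Note the actual incubation time in your records, and if your protocol specifies exactly 18 hours, consider changing it to a window such as 18 to 20 so that this doesn't count as a deviation next time.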